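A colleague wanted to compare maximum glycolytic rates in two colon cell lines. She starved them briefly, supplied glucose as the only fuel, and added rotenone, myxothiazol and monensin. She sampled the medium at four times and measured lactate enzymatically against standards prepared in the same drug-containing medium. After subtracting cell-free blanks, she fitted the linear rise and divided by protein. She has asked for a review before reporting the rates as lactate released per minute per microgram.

Her analysis is appropriate. This drug combination does call for extra care when glycolytic capacity is inferred from acidification. In that setting, cells without sugar can give a signal that survives the standard corrections, and identically treated sugar-free wells are needed to judge how much the capacity may be overstated. The concern is that some of the apparent acid may have no lactate behind it.

Her rates, however, come from an assay of lactate itself. Neither an unidentified acid nor an overestimated pH change enters the calculation. She also supplied no pyruvate that could have been converted to lactate independently of glycolysis. There is therefore no reason to deduct an acidification floor or to repeat the experiment to find one.

The ordinary requirements are covered. Matching the standards to the medium accounts for effects of the drugs on the assay, the blanks remove background, and the linear rise justifies a single slope. She should report the protein-normalized rates as calculated and compare the two lines using the variation among independent experiments.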